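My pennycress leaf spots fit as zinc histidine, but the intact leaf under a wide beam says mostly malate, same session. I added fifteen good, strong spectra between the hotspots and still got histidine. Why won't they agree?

They're probably sampling different zinc. The wide beam averages over everything it illuminates, and if you chose the extra fifteen for good, strong signal, you may have picked zinc-rich cells or small veins again. A large volume of faint tissue can hold most of the zinc without ever giving a nice spectrum. I'd check in this order:

1. Test for selection bias using your existing map. Mark your points on a histogram of background-subtracted pixel intensities, then add up the zinc counts in all pixels dimmer than your weakest point. If they hold most of the total, you've missed the main pool. Next time, take 20 to 30 points on a blind grid, keep the ugly ones, and sum before normalizing so each is weighted by its zinc.

2. Look for flattening in the strong spectra. Dead time and self-absorption both lower the white line, which can make malate fit as histidine. Suspect this if the histidine fraction rises with count rate. Apply the dead-time correction and repeat one spot with the detector pulled back. Self-absorption won't change with distance, so that needs a transmission comparison or a thinner sample.

3. Consider whether the material was equivalent. If the spots came from sections, cutting, thawing or drying may have lost vacuolar zinc malate or let it bind other ligands. Put the wide beam on that same specimen, and switch to frozen, hydrated preparation if it also says histidine. Match leaf age too.

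4. Check for damage from the focused beam by comparing quick successive scans on a fresh spot. If they change, attenuate and work cold.

Before collecting more, overlay the summed spots and the wide-beam spectrum, processed identically. If they nearly coincide, the fit simply isn't separating the ligands, and you'll need EXAFS to see histidine's ring scattering. Meanwhile, use the wide-beam result for the leaf overall and report the spots as local speciation.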